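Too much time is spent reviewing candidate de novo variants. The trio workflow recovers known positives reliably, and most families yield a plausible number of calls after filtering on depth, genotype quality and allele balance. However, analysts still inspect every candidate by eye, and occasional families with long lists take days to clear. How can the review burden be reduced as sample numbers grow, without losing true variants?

Stop inspecting every candidate. Sort calls into automatic acceptance, automatic rejection and a small uncertain group, using your analysts' past decisions to set the boundaries.

1. Hold unusual families before anyone reviews them. For genomes, roughly 50 to 100 calls is typical, so flag those well above the expectation for parental age. Check contamination, parental coverage, parentage and DNA source. Many known population variants suggest missed inheritance, low allele fractions suggest artefacts or somatic mutations, and regional clustering suggests a copy number change. For clusters, check both parents for loss of heterozygosity, since an acquired deletion in a parent's blood can turn hundreds of inherited variants into clean calls that pass automatic acceptance. If you find it, mask the region, check that the remaining count fits the parents' ages, and test any clinically relevant variant there in that parent's nonblood DNA. One diagnosis can clear most of a long list.
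2. Remove recurring noise. Flag calls seen in unrelated parents in your cohort or above about 0.1% in gnomAD, and those in segmental duplications or low complexity sequence. Exempt known pathogenic variants, since true mutations recur too.
3. Automate what analysts look for. Extract mapping quality, strand bias, read position, clipping and nearby indels. Count parental alternate reads directly from the alignments, because the VCF can hide them.
4. Accept the clean calls. A reasonable start is SNVs in unique sequence with depth of at least 20 and genotype quality of at least 40 in all three samples, allele balance of 0.35 to 0.65, and no parental alternate reads. Agreement with a second caller, such as DeepTrio, adds confidence.
5. Reject only calls with several independent warning signs, and review the remainder, including ambiguous indels, possible mosaics and anything clinically reportable. Pregenerated trio views from igv-reports save a lot of loading time.

Before switching, test the rules on previously reviewed families that weren't used for tuning. Losing none of 300 true variants puts the loss rate below about 1% with 95% confidence, but include difficult variants, as known positives tend to be easy ones. Afterwards, audit about 5% of automatic decisions and keep rejected calls retrievable.

If the uncertain group stays too large, train a gradient boosted classifier on the same features, or try DeNovoCNN.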